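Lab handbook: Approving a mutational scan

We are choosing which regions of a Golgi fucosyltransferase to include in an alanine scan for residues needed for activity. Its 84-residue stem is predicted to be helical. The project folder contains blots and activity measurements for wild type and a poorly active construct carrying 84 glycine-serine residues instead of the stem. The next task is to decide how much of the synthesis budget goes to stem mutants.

1. Hold the stem order. The scan assumes that the sequence matters, but the existing swap also raised maximum reach from roughly 125 Å to nearly 300 Å. Unsuitable length alone could explain its weakness.

2. Build a 46-residue linker and a minimal one of about 4 residues. A replacement at 50–60% of a helical stem's count can work where both extremes fail. That range has limited support, which is why you test a series.

3. Run all three beside wild type in knockout cells. Record cellular product, lysate activity per unit enzyme and localization, since poor expression or retention in the endoplasmic reticulum can resemble a catalytic defect.

4. Let the strongest replacement set the budget. If it rescues fully, spend the money elsewhere, because no native stem residue is essential for activity under these conditions. Stability and assembly remain separate questions.

5. If nothing rescues, try lengths near the best, single-helix deletions and a soluble stemless enzyme before approving the scan. A few controls cost less than dozens of uninformative mutants.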